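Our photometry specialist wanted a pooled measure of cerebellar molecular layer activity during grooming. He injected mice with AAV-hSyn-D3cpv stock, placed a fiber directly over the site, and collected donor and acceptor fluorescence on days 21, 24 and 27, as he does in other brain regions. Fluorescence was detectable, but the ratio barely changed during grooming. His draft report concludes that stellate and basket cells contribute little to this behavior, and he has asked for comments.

The conclusion is premature, because the fiber may have been sitting over dead or damaged interneurons. Near such an injection, they become bright within 3–4 days and may last only about six days, or twelve with mannitol. Changing the detector does not change that, and pooled fluorescence cannot reveal beaded axons or say which cells supply the light.

He should repeat the experiment with intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before injection and a provisional cutoff of day 10. Subtracting (sessions − 1) × spacing gives 10 − 2 × 3, so recording must begin by day 4. Two-day spacing, on days 5, 7 and 9, is more forgiving. Handling and arena familiarization belong before surgery, followed by about three days of recovery.

Because these lifetimes are only loosely established, he should first image windowed companion mice given the same batch and dose, every two to three days from day 3. The cutoff belongs two to three days before the first beading, swelling or cell loss. Histology about three days after recording can check the tissue under the fiber.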